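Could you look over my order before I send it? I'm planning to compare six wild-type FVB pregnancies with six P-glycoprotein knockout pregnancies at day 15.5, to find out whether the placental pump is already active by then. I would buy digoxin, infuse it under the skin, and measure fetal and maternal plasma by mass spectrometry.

Order paclitaxel instead. Digoxin understates placental P-glycoprotein in late-pregnant FVB mice: deletion scarcely affects its fetal-to-maternal ratio, even though its maternal brain ratio climbs around fortyfold. With paclitaxel, expect deletion to roughly triple the fetal ratio at day 15.5.

Infuse Taxol, diluted in water to 3.51 mM paclitaxel, subcutaneously at 1.0 µL/h for 48 hours, and assay both plasmas down to 0.2 ng/mL. Give knockout dams knockout mates, since the barrier is fetal tissue. Collect both groups on day 15.5 and compare their paclitaxel ratios.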